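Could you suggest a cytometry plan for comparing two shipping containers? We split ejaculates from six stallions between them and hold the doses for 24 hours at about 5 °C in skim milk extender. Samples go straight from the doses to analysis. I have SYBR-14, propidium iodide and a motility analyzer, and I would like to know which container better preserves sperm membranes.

Ordinary live staining will serve you well. It becomes misleading when capacitating media with albumin, bicarbonate and calcium make motile sperm clump, so that gating removes the living cells. Your doses sit in milk extender, where that agglutination is not expected, so you have no need to fix and disaggregate them.

1. Mix each dose gently, warm an aliquot for a consistent time, and record total motility.
2. Dilute a second aliquot and stain with SYBR-14 and propidium iodide according to the kit instructions.
3. Set compensation with single-stained controls, and locate the damaged population using freeze-killed sperm.
4. Run promptly, exclude unstained milk particles, and collect about 10,000 single sperm.
5. Calculate integrity as green, propidium iodide-negative sperm divided by all stained sperm.

Alternate which container's sample you run first, so that waiting time favors neither. Then calculate the difference between containers within each stallion, and report the mean paired difference with its confidence interval. Present motility alongside it, expecting integrity to be similar or somewhat higher.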